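A slow response cannot be told from a failed one until enough time has elapsed, so deadlines drawn from fast cases produce false negatives. Gene transfer into plants illustrates this. Two or three days with Agrobacterium suffice for many species, but Impatiens buds, for unknown reasons, need about six. On the customary schedule, receptive tissue appears resistant.

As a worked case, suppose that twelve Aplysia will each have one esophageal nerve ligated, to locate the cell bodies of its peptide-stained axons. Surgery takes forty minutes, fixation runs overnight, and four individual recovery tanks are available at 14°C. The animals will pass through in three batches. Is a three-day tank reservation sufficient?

The reservation conceals a deadline of one day per batch, and any slower change will be missed. Fast axonal transport makes that seem ample, much as other plants make a short culture seem ample for Impatiens. But staining in this nerve is still unchanged at one day, so all twelve animals could be spent without an answer.

The required wait is known only from limited experience: two days gives inconsistent staining, and three is the earliest shown to work. Reserve nine full days, plus changeover time, and fix each batch 72 hours after ligation. Keep the opposite nerve attached as the reference, and score each segment for loss of staining, since accumulation at the tie may be absent. The faded segment is the disconnected one, so pallor on the ganglion side indicates mostly peripheral cell bodies.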